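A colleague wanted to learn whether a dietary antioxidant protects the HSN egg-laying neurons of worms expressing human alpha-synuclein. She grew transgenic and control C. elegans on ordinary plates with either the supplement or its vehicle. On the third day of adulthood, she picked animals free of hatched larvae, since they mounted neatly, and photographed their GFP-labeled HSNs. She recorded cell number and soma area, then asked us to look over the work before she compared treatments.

Picking only mothers without larvae inside removes the animals whose egg laying has failed most badly, which could hide both damage and protection. She should repeat the experiment with every imaging group sterilized by FUdR from mid-to-late L4, keeping fertile siblings to score internal hatching.

Her measurements also need changing. Soma area can shift without any change in function, and a cell that is present may have a deformed axon. On day 3 she should follow each axon from soma to vulval muscles. Controls will show her the two healthy forms, a direct ventral drop and a forward run with one square ventral turn. She should flag additional square turns, unusual diagonals and forward hooks, then compare flagged fractions by chi-squared test. Beads, blebs and missing cells or processes belong in a separate blind tally, with loss confirmed independently of GFP.

These criteria come from one laboratory's APOE4 worms and may not transfer. Each tally must therefore order her groups roughly as sibling hatching does. Before calling any bends age-related, she should also image L4 and day 1 animals.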